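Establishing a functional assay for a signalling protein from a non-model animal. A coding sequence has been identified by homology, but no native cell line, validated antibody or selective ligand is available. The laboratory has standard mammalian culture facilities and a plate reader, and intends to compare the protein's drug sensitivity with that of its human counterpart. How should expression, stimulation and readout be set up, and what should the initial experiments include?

I'd express the protein transiently in HEK293 cells lacking its human counterpart and drive it through a well-characterised receptor. Assuming it is a Gα subunit such as Gαq, use Gαq/11 knockout cells, the M3 muscarinic receptor and carbachol. Other protein classes need their own stimulus and readout.

Check that the sequence is complete, then clone codon-optimised animal and human versions into the same vector. Keep them untagged for function, since terminal tags can disrupt Gα, and use an internally tagged copy to check expression. Start with about 100 ng DNA per 96-well, with receptor and Gα at 1:1, plus RIC-8A to aid folding. Include both additions from the outset, because a nematode Gαq can stay silent with either alone, even where mammalian Gαq needs neither. This varies between labs and may not hold for your protein, so check by comparing both, each alone and neither.

At 24 to 48 hours, stimulate for an hour in lithium-containing buffer and measure IP1 by TR-FRET. If your reader lacks that, use an NFAT luciferase reporter, or Fluo-4 AM if it has injectors.

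First run carbachol curves from 1 nM to 100 µM with the animal protein, human protein and empty vector replacing Gα in each mix, plus GFP to check transfection. Titrate Gα DNA to give comparable, unsaturated responses, because excess signalling capacity shifts apparent drug potency. Then compare inhibitors at each protein's agonist EC80 on three separate days, using YM-254890 as the human reference.

If the animal protein is silent even with both additions, test a constitutively active mutant. Activity points to poor receptor coupling, so try another receptor. Otherwise, try expression at 30 °C or insect cells.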